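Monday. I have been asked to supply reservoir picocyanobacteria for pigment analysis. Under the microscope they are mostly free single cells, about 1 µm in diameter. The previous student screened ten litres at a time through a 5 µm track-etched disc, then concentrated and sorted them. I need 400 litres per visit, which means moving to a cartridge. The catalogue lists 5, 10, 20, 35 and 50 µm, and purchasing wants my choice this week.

I should begin with the 35 µm cartridge in pleated polypropylene and let measured recovery decide the final order. It feels far too coarse, but the label makes no promise that small cells get through. They can lodge within a fibrous layer, so even at 20 µm I might lose a third to a half of them. Pleats do little to prevent that, whereas going to 35 µm can bring the yield close to the disc's.

That guidance has a narrow basis in one marine strain, so my freshwater cells need their own check. I will dilute a culture in freshwater medium and run the entire setup at field flow, repeating it with both cartridge and disc. Cytometry will give me concentrations, and recovery is concentration times volume coming out, over concentration times volume going in.

Dividing by the disc's recovery removes the concentrator's share of the loss. A value near one passes, and a clear shortfall sends me to 50 µm. Then I will try 400 litres from the reservoir, in case buildup changes retention. Sorting will have to deal with the extra algae.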